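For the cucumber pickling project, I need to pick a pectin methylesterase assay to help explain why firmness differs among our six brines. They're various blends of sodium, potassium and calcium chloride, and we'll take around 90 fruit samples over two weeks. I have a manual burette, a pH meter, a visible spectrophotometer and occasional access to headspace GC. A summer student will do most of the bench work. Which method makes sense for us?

I'd use titration, with your burette and pH meter as a manual pH-stat. It is cheap, tolerates cloudy extracts and is easy to teach. Test the brine salts in the assay too, because they can change the activity of existing PME, so fruit from different brines may look alike in one standard mix. At about 15 minutes a run, 90 samples in duplicate means roughly 45 hours plus extraction, so freeze tissue at each sampling and assay it afterwards in random order.

Blend 20 g of mesocarp with 20 mL of cold 2 M NaCl, adjust to pH 7.5, stir for an hour in the cold and centrifuge. Add 1 to 5 mL to 25 mL of 0.5% high-methoxyl citrus pectin at 30°C, keeping final NaCl near 0.2 M. Bring it to pH 7.5 and hold it there with fresh, standardised 0.01 M NaOH, recording the volume each minute for ten minutes. Subtract a boiled-extract blank. Each 0.1 mL per minute equals one unit, or 1 µmol of acid released per minute. Have the student practise on fresh cucumber to find a volume that gives a linear rate, and freeze aliquots of that extract as a daily control.

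Dialyse the extracts overnight against cold 0.2 M NaCl to remove brine carryover and compare extractable activity. For the direct salt effect, split three dialysed fresh-cucumber extracts across pectin made up in each blend and without added salt, each with its own blank. Use 1 mL or less to limit sodium carryover, and watch for calcium gelling the pectin.

If brined fruit has too little activity to titrate, incubate longer in buffered pectin and measure methanol with alcohol oxidase and Purpald at 550 nm, subtracting a time-zero blank. The bromothymol blue assay at 620 nm is faster if time gets tight, but needs every extract carefully adjusted to the same pH.

Save the GC for degree of methylesterification in the starting and final fruit. Saponify alcohol-insoluble solids in sealed vials and express methanol relative to galacturonic acid. Salt effects at pH 7.5 may not hold in an acidic pickle, so this checks what PME actually did in each brine, and may explain firmness better than extractable activity. Record firmness and brine pH at each sampling, and get tissue calcium measured if you can, since cross-linking could account for the differences even with identical PME activity.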